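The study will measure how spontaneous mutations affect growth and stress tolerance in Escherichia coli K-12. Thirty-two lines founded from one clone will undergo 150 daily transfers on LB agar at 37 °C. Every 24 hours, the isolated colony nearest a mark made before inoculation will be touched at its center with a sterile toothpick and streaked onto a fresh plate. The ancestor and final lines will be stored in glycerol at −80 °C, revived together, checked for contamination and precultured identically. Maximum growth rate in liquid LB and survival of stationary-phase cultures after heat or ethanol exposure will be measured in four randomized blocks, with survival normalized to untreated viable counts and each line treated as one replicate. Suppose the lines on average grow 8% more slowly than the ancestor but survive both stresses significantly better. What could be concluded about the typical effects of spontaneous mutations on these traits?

To read these lines as showing typical mutations, I need the mutations they kept to be a fair sample of those that arose. Choosing the colony nearest a prior mark prevents anyone from favoring large colonies, and passing through one cell daily lets chance fix even harmful changes. The measurements also seem sound to me. Shared revival and preculture, randomized blocks and normalization to untreated counts leave little room for handling or cell density to create the difference.

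But which cells get the chance to found the next colony? Each colony grows for roughly 27 generations, and by 24 hours its center is crowded and short of nutrients, with many cells no longer dividing. The toothpick samples that region every time. A mutant that keeps dividing there, stays viable or recovers better on fresh agar is more likely to be passed on. Three extra doublings would improve its odds about eightfold, and choosing the next colony blindly cannot undo that enrichment.

All 32 lines pass through this filter 150 times, so replication would reinforce my confidence in the average while leaving its bias intact. The filter also bears directly on the traits measured. In E. coli, starvation, heat and ethanol resistance share protective machinery, and investment in that machinery often costs growth. Selection in colony centers could therefore yield slower, hardier lines even if most new mutations did nothing for survival or reduced it. Some of the 8% loss could be the price of that adaptation.

I cannot tell how strong this selection is. Daily bottlenecks limit it, and unselected mutations that slow growth might themselves raise stress tolerance. Both explanations predict the stated result.

I would conclude confidently that this transfer regime produced slower, more tolerant lines, but I would not take the survival gain or the size of the growth cost as typical of spontaneous mutations. Before making that claim, I would require the same pattern, per generation, in lines transferred from young, still-growing colonies.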